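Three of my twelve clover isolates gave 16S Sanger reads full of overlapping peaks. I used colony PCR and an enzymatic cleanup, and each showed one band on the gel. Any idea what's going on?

Most likely those three colonies contain more than one organism. Gummy clover rhizobia readily carry passengers, and different 16S products are nearly the same length, so they run as one band.

Look at where the overlap begins:

1. Clean conserved stretches with double peaks in variable regions suggest a mixture, although length differences can scramble everything downstream. Vortex a young colony in saline with 0.05% Tween 80, plate dilutions on TY agar to reduce gum, and watch for a week at 28°C. Repurify and sequence each colony type. If single colonies keep giving two types, the partners may still be stuck together. Vortex a colony at full speed for five minutes in buffer with sodium deoxycholate (dilute enough that both survive), replate and check that each breeds true.

2. Overlap from the first bases suggests leftover PCR primer, giving reads from both ends. Repeat the cleanup with fresh enzyme or a column. If the signal is also weak, you may just be seeing noise, so send more template.

3. A clean read that abruptly doubles can mean an insertion or deletion between one strain's 16S copies. Suspect this if it persists at the same position after purification, and sequence from the other end.

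I'd replate all three today and resequence the recleaned products while they grow. If purified isolates still read double, clone the amplicon or sequence a single-copy gene such as recA, which also separates Rhizobium species better. Remake any freezer stocks from cultures that prove mixed.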